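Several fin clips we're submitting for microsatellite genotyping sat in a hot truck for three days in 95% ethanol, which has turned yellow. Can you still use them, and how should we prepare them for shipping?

Yes, they're very likely usable, so send them along. DNA holds up well in 95% ethanol, even through a few hot days, and microsatellite fragments are short enough to tolerate some degradation. The yellow is usually pigment and oils leached from the fin. The main concern is that water from the tissue dilutes the ethanol, especially in a crowded tube.

Firm, pale clips are a good sign. Flag any that are mushy or smell rotten, but include them, as they may still amplify. To prepare them:

- Replace the yellow ethanol now with fresh 95 to 100% non-denatured ethanol, at about ten volumes per volume of tissue. Change it again after a day or two if it turns cloudy.
- Keep one clip per tube, ideally a 2 mL screw-cap with an O-ring, and clean your forceps between fish with dilute bleach and a thorough water rinse.
- Check that the labels survived, and use pencil or ethanol-proof printed ones, since a leak will erase marker.
- Store the tubes in a fridge or freezer until shipping. If a clip is large enough, keep half as a backup.
- Pack the tubes upright in a box, double-bagged with absorbent material, and send them at ambient temperature early in the week.
- Include a sample sheet with IDs, species, collection dates and which clips got hot.

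Ethanol is regulated as a flammable liquid, so check your carrier's rules. Small volumes can usually travel as excepted quantities, though the packer may need training. If that's awkward, air-dry the clips completely on filter paper and send them in individual coin envelopes, bagged with silica gel.

Ask for a few of the worst-looking clips to be run first alongside unheated ones. Heat damage would show as weak or missing peaks at the longest loci, which can make heterozygotes look homozygous. If that happens, the fallback is to re-extract, genotype those fish in duplicate and rely on the shorter loci.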